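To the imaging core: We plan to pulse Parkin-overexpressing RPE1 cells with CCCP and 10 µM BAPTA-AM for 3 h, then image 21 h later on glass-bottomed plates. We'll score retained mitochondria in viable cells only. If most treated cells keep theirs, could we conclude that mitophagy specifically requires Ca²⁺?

Reply: Dead cells failing to clear anything would be the usual worry, but you exclude them. Our concern is that one drug, at one customary dose, carries the conclusion. When a blocker disturbs a second process feeding the readout, its target gets credit for both. Repeated iodide treatment to remove peroxide from Arabidopsis buds also raises petal superoxide, for unknown reasons, so altered cell shapes could reflect either oxidant.

Your second process is general autophagy, which disposes of the mitochondria. Slowing it would exaggerate any specific Ca²⁺ requirement.

So no: in these cells, 10 µM BAPTA-AM suppresses autophagic flux. Start at 5 µM, which inhibits clearance less strongly without detectably impairing flux, and bracket it with 2.5 and 10 µM. For vehicle and each dose, with and without CCCP, blot LC3-II with and without 200 nM bafilomycin for 2 h. The difference measures flux. Book imaging for a dose that keeps it near vehicle.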